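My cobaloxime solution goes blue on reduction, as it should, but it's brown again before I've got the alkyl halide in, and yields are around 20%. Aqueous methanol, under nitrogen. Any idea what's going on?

Your Co(I) is most likely being oxidised back to brown Co(II), either by traces of air or by the solvent if it isn't alkaline enough. My first move would be to add the degassed alkyl halide before the borohydride, assuming that's your reductant, so the Co(I) is trapped as it forms. This works well for simple primary halides, though you may never see much blue.

For oxygen, sparge the solvents for 20 to 30 minutes, including the borohydride solution, and add everything by syringe under positive nitrogen pressure. A blanket alone leaves plenty of dissolved air.

Too little base lets Co(I) protonate and give off hydrogen, and it also shortens the life of the borohydride. Starting from cobalt chloride, two equivalents of NaOH go just on forming the complex, so add another one or two for the reduction. The third possibility is simply running out of reductant, since cobalt catalyses borohydride decomposition. Use fresh material, dissolved in cold dilute NaOH just before use.

To tell these apart, watch a small batch without halide. Browning from the surface or after an injection means air. If it fades throughout, add more borohydride. A lasting blue means you were short of reductant, while a blue that only persists after extra NaOH points to pH. Bubbles won't tell you much, because borohydride makes hydrogen anyway.

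For the next run, I'd work between minus 10 and 0 °C with 1.2 to 1.5 equivalents of halide, add about 1.5 equivalents of borohydride slowly, then let it warm over an hour or two. If your halide can't tolerate base or borohydride, try zinc as the reductant. If the blue holds but the yield stays low, switch to the iodide or bromide, and expect hindered halides to remain difficult.

Keep the flask in foil and work up in dim light, as alkylcobaloximes photolyse. They're also orange to brown, so once the halide is in, judge progress by TLC.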